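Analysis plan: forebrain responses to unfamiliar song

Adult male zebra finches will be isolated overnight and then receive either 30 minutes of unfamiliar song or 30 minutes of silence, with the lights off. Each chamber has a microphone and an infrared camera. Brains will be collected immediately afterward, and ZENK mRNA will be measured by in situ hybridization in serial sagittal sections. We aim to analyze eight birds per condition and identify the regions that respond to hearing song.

Measured stillness will determine both enrollment and inclusion. Playback provokes hopping even in darkness, and hopping induces ZENK around the song nuclei, so comparing all nonsingers could inflate the auditory map.

**Sample size.** A video pilot will estimate the fraction p that remains awake, silent and still in each condition. We will enroll about 8/p per condition, provisionally sixteen or more for playback. The expected loss of about half rests on sparse evidence, so the pilot value will replace it.

**Scoring.** An observer blind to treatment will count hops, steps and wing movements in every bird during the session and the preceding hour.

**Inclusion.** Only awake, nonsinging, nearly motionless birds will enter the primary comparison. No validated cutoff exists, so we will fix one from resting controls before viewing sections. It will apply equally to controls, whose own movement noise could activate auditory areas and shrink real differences. We will report exclusions and acknowledge possible selection for less responsive birds.

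**Additional groups.** Movers will be processed separately, alongside birds that move without playback if available.

**Anatomy.** Song nuclei, their auditory borders and neighboring movement areas will be outlined individually.

**Model.** We will plot each region's expression against movement and, allowing for saturation, try log(expression) = a + b × log(1 + movements) + c × playback. We will interpret c only if the conditions overlap in movement.

**Quality check.** Induction in anterior striatum or cerebellum, especially lobule VI, will trigger a second review of an included bird's video.

**Interpretation.** A region is hearing-responsive if still listeners exceed still controls. Induction confined to movers is movement-associated, reflecting either motor commands or bodily feedback. We will not mask out movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both. Negative results will not rule out weak auditory responses.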